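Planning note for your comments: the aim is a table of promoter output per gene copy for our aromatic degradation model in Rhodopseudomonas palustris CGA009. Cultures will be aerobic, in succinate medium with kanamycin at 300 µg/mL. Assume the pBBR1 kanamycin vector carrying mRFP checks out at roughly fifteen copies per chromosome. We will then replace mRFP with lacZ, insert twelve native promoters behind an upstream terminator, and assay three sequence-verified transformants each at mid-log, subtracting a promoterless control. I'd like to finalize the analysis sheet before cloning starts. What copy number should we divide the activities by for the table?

The fifteen copies describe the mRFP plasmid, so I need to ask whether that number will survive the cloning. The replicon, host, medium and selection stay the same, which is reassuring. But pBBR1 copy number is not fixed by its origin alone. You are replacing a gene of about 0.7 kb with one of about 3 kb, then expressing it at twelve different levels. Size, expression burden and transcription running into the backbone can all alter replication or retention. The upstream terminator protects the reporter from incoming transcription but does nothing about what leaves it.

Would your controls reveal a change? Sequencing confirms the construct without establishing its abundance. Three transformants could agree closely because they all share the same shift, and the promoterless control corrects background without carrying the same burden. A low activity could thus mean a weak promoter or a strong one on a depleted plasmid.

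Kanamycin at 300 µg/mL should limit outright loss, although R. palustris is naturally fairly tolerant of it. Even effective selection only demands enough copies for resistance, so healthy growth would not show that fifteen remain. Harvesting consistently at mid-log reduces growth-phase variation but leaves differences between constructs untouched.

I cannot predict the new number. I would guess it is more likely to fall than rise, and I think the risk of a material shift is too high for a table whose purpose is output per copy. A common shift would distort the model's absolute scale, while promoter-specific shifts could change the ranking.

Finalize the sheet with copy number as a measured entry for each culture, and do not prefill fifteen. Determine the plasmid to chromosome ratio by qPCR or digital PCR on total DNA from the same harvest as the assay, including the promoterless control. Divide each activity by its own ratio, then subtract the similarly normalized control.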